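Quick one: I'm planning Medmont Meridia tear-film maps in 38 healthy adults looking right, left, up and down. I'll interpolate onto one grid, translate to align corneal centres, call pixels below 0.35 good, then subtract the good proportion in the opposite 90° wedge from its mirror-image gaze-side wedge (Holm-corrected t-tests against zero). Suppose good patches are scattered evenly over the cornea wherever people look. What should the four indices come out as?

The signal begins as Placido rings reflected from the tear film, and their distortion becomes a score at each measurable point. Some cornea is lost immediately, because lids and lashes hide it and eccentric gaze moves the ring pattern off the corneal centre. These losses are uneven, but with evenly scattered good patches they reduce the area sampled without changing its expected good proportion. They would create a bias only if blanks entered the denominator or became zeros, which would pass as good. Keeping them masked during interpolation prevents both.

Interpolation then blurs patch edges, translation moves the scores unchanged, and the 0.35 threshold applies the same rule on both sides. The wedges discard the remaining half of the map. Could their shape or placement manufacture a positive index? That would require one wedge to be favoured, but these are mirror images about the same centre, and using proportions removes any difference in pixel count.

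All four indices should therefore average about zero, calculated over valid pixels, with individuals scattering on either side. The Holm-corrected tests should be non-significant, apart from at most about a 5% chance of any false positive.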